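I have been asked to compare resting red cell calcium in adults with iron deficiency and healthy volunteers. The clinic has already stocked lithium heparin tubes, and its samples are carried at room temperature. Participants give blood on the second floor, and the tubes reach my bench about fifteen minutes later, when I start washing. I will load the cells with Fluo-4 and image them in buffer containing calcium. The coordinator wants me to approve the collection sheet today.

Heparin at room temperature is the usual choice, and its flaw appears when blood spends a day or more in transit. Warm cells use up their glucose, lose ATP and become leaky to calcium, so they read too high once they reach the assay buffer. For that kind of journey I would ask for citrate-phosphate-dextrose-adenine (CPDA) tubes at 4°C, since preserving fuel and membranes seems to count for more than keeping plasma calcium normal.

My tubes wait fifteen minutes, though. That is far too short to exhaust their glucose, and fresh cells give much the same resting signal from heparin, EDTA or CPDA. Changing tubes would gain me nothing, so I will work as usual.

1. I will have the heparin tubes filled to the mark, mixed gently and brought straight over, with the draw time recorded.
2. I will book healthy volunteers alongside patients, so that both groups get the same handling.
3. I will wash and load the cells promptly in buffer containing glucose and calcium.
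4. I will follow the signal over time in the first session, then fix an equilibration time on the plateau for everyone.
5. I will check for lysis, because losing fragile cells could hide the ones I care about. Percent hemolysis is 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.
6. I will keep the microscope settings constant and compare the groups in relative fluorescence, since Fluo-4 does not give me concentrations.

The evidence on sample handling is thin and other labs' results are mixed, so it may not all apply here. I can check by processing one tube immediately and a second from the same draw after our longest likely wait. If a distant clinic joins, I will revisit the tubes and temperature. Today I am approving the sheet as written.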